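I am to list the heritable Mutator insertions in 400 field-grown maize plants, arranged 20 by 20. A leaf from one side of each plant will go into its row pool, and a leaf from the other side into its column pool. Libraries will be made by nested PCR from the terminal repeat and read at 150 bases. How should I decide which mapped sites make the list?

Whatever rule I choose will act on many different templates copied in one tube. Small advantages multiply during copying, so the final amounts can say little about the starting ones. Reptile parasite surveys meet this when primers meant for Hepatozoon prefer a related parasite. A doubly infected animal gives a clean trace of the relative alone.

My competing templates are the junctions, including the two belonging to each insertion. If I asked for both, or for a count befitting a heterozygote, I would reject real insertions and lose useful mutants.

With this method, junction yields differ by hundreds of times, probably through differences in repeat and flank, and about a quarter of sites can be one-ended even at great depth. What I can rely on is that a given insertion behaves much the same in each pool. Since opposite leaves represent separate lineages, a somatic event should reach just one axis.

I will therefore combine both orientations at one coordinate, accept either end, normalize pool totals, and take my detection floor from unrelated pools. Sites above it in exactly one row and one column go on the list, with weak and one-ended examples included in the progeny tests.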